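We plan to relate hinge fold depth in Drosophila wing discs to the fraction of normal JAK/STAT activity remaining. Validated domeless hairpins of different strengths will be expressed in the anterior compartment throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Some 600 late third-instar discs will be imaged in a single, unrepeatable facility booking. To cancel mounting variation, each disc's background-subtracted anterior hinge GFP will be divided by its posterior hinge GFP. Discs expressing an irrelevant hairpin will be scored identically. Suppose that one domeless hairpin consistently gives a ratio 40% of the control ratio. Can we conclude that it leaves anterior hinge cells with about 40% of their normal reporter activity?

I have a ratio of ratios, and it equals the fraction of anterior activity remaining only if the posterior signal is the same in knockdown and control discs. The irrelevant hairpin accounts for the normal difference between compartments and for general effects of driving RNAi. GFP persistence worries me little, since knockdown runs throughout larval development, leaving little earlier signal to carry over. Background is subtracted, and mounting effects shared across a disc should cancel.

That leaves the denominator. The hairpin stays in anterior cells, but the ligand does not. Unpaired proteins are secreted and spread through the tissue, and Domeless binds and internalises them. If I remove receptor from the anterior, ligand that would have been consumed there can remain outside cells and reach the posterior hinge, whose receptors are intact. Posterior signalling could then rise, especially near the boundary. Altered anterior growth and folding could also change ligand supply, so I cannot even be sure of the direction.

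Would that matter numerically? An anterior signal at 60% of normal over a posterior at 150% gives exactly the same 40% as an anterior at 40% over an unchanged posterior. Those figures are only illustrative, and short ligand range might keep the effect small, but nothing stated establishes that. The irrelevant hairpin leaves the receptor in place and cannot reproduce it. Consistency is no help against a systematic shift, and one that grows with hairpin strength would distort the whole curve against fold depth.

I can avoid this assumption within the one booking. With some 600 discs, random mounting variation should average down well, provided genotypes are interleaved and imaged at fixed, unsaturated settings. I would do that and compare anterior intensities directly with controls, using the ratio only if posterior intensities prove unchanged.

So I cannot conclude 40% from the ratio alone. It shows anterior activity reduced relative to posterior, with a real risk of misstating how much remains.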